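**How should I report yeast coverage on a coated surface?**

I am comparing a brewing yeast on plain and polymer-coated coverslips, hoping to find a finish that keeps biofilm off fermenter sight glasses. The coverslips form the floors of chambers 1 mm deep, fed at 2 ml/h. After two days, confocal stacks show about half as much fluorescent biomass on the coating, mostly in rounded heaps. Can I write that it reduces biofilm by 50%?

**Best answer:** Flush both surfaces at the same higher flow before you measure, and then check that what stays is alive. Yeast sink readily, and your feed is probably too gentle to move them. Even a surface to which nothing sticks could collect those heaps, so the coating may be much better than it looks.

There is no agreed flush strength. Use spare plain chambers, increasing the rate until nothing drifts and the remaining biomass stabilises without the established layer peeling. Apply that rate and duration to every chamber, with full medium at culture temperature, and write down the ml/h.

Take pictures of the same spots before and after to see how much leaves, since nobody can predict that for your coating. Then drop back to the feed rate, apply a viability stain validated for your yeast, and compare retained biomass. Fragile biofilm can wash off too, so report both sets of images.

For your existing data, say only that aggregates were present and their attachment was untested.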